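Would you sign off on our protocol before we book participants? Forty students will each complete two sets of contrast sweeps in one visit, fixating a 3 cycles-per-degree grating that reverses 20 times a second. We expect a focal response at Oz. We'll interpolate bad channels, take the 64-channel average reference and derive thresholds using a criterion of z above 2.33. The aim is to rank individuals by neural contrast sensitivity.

I'd pause at the step where a very local measurement is compared with an average of everywhere. People choose that to avoid subtracting their own signal. But by staying away from the signal, the reference also misses the noise surrounding it, and it collects unrelated disturbances from elsewhere. Near a detection limit, this can be a poor bargain.

In your recordings, Oz will keep the background it shares with the rest of the posterior scalp, and can inherit a fraction of every frown and jaw clench. Low-contrast steps will slip below 2.33 too soon, by different amounts in different sets. Your ranking would partly reflect who had the quietest EEG.

For a grating response this focal, a small occipital reference can remove proportionally more noise than response, raising z-scores and making contrast thresholds more reliable. Keep the interpolation first, since one bad channel weighs heavily among five, and use your average-referenced map to confirm the focus. Then subtract the mean of Oz, O1, O2, POz and Iz from each channel. Score each student's best single electrode, chosen by mean z over the stronger half of the sweep.

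To measure your own gain, retain the original analysis and compare z-scores, failed estimates and ICC(3,1) between sets, bootstrapping participants for intervals on the differences.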